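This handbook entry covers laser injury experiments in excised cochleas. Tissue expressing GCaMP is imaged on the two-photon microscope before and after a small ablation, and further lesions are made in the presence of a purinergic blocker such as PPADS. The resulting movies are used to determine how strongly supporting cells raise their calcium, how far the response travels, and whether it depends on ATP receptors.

1. Lesion several indicator-negative littermates identically, matching age, location and imaging settings. Damaged epithelium sometimes brightens without GCaMP.
2. Give them PPADS too. Their brightening also lasts about a minute and diminishes with the drug, so timing and blockade cannot prove calcium.
3. Compare genotypes by ΔF, the rise above the 30-second prelesion baseline, because dim baselines distort ratios.
4. Accept calcium when signals follow expressing cells and both amplitude and drug reduction clearly surpass the controls. Bright, crisp responses are probably real, but the artefact is little studied and needs measuring locally.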